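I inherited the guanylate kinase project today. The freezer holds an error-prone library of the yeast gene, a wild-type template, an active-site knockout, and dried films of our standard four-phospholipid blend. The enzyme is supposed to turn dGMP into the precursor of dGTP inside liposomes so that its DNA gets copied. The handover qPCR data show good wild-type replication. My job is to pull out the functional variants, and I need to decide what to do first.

I'll make fresh films containing 30 mol% cholesterol and check for cross-feeding. Good replication tells me nothing about retention. Guanine nucleotides could slip out, charge notwithstanding, and rescue knockouts living in other liposomes. To see that, I need wild type and knockout packaged separately, then incubated singly and half-and-half, combined only after thawing ends, with DNase outside. If knockout qPCR shows more growth beside wild type, it is being fed. I'll put the old films through the same test, since 30% is only a starting point and probably won't stop everything.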